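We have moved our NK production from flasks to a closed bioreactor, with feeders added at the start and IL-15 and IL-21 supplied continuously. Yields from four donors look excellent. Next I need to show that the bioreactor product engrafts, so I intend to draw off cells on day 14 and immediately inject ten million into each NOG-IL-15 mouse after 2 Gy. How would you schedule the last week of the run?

On day 12, wash the cells and switch to completely cytokine-free medium until day 14. Shutting off the supply alone leaves cytokines in the vessel. Cells injected directly from stimulation can cause rapid weight loss, severe with certain donors, whereas two to four days without cytokines can avert it while preserving engraftment. Your 2 Gy is probably excessive and would compound the problem, so give 0.9 Gy on day 10. Not every lab sees the same benefit, so test each donor's product first, tracking daily weights against mice that receive irradiation alone.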